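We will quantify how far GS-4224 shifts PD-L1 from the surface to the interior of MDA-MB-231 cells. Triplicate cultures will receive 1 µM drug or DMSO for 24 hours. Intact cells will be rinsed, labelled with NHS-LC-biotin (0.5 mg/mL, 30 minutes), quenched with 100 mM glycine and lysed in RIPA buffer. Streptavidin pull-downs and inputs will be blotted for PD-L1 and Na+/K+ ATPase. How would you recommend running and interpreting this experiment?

If this experiment gave the wrong answer despite good-looking controls, the step to suspect would be labelling, because everything depends on biotin staying outside the cell. NHS-LC-biotin lacks the charged sulfonate of sulfo-NHS-LC-biotin and crosses intact membranes. At roughly 1 mM for 30 minutes, substantial intracellular labelling is expected, including PD-L1 in endosomes and the endoplasmic reticulum. Glycine cannot undo that, and chilling will not reliably prevent it.

This matters because the intracellular pool is exactly what you expect GS-4224 to enlarge. PD-L1 that has left the surface, or never reached it, would still appear in the pull-down. Meanwhile, Na+/K+ ATPase would be recovered well in both groups and the inputs would look normal, since neither tests whether internal proteins were excluded. You would probably underestimate the shift, perhaps missing it altogether.

A separate consideration is that 24 hours allows changes in synthesis and degradation, so surface loss need not mean redistribution. Your inputs handle much of this, provided you quantify all PD-L1 glycoforms, including any smaller, immature bands.

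I would switch to sulfo-NHS-LC-biotin or sulfo-NHS-SS-biotin before running it. Label healthy, rinsed monolayers with freshly dissolved reagent at 0.5 mg/mL in ice-cold, amine-free PBS for 30 minutes, then quench and wash cold before lysis. Include a no-biotin sample, use enough beads to capture all labelled protein, and blot input, bound and unbound fractions. Add calnexin and GAPDH, which should be essentially absent from the pull-down. Express surface PD-L1 as pull-down over input, normalise to the same ratio for the ATPase, and compare with DMSO. A lower ratio with stable total PD-L1 supports a shift inward, although separating internalisation from blocked export needs a chase with the cleavable reagent.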